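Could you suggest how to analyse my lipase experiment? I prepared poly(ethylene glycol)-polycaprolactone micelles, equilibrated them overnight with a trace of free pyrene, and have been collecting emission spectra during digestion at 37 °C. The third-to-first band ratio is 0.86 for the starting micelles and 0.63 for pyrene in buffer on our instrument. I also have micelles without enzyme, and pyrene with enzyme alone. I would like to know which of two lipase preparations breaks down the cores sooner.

Use the conventional reading, in which a falling ratio indicates loss of the hydrophobic core.

That interpretation fails when the probe already reports a water-like environment in intact particles. Pyrene attached to poly(ester amide) chain ends can do this, starting near 0.61 and rising on cleavage. Your pyrene is unattached, and its starting value is well above your buffer value. It has therefore entered a less polar core, and moving into water will bring the ratio down.

Locate the first and third maxima, near 373 and 384 nm for free pyrene, and calculate I_III/I_I for every spectrum. Plot this against time, keeping polymer concentration and temperature matched. Check that the undigested micelles stay steady and that lipase alone leaves pyrene close to the buffer reading.

If both preparations approach the same plateau, compare the times needed to get halfway there from 0.86. The shorter time identifies the preparation that disrupts the cores sooner. Report this as a comparison of core loss, and use size-exclusion chromatography if you also need to know how far the chains have been cut.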